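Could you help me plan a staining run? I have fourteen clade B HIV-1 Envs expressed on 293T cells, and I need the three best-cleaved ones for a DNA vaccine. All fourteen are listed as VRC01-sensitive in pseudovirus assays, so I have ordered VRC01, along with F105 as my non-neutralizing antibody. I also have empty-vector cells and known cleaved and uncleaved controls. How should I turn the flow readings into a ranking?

The natural first move is VRC01 over F105, but that could cost you a good candidate. Neutralization doesn't guarantee staining: a plentiful, well-cleaved Env with a glycan-shielded CD4 binding site may barely register with either antibody. Order PGT151 to report cleavage, plus 2G12 and PGT121 to report expression, since isolates can lack either epitope. Subtract your empty-vector readings, then calculate PGT151/marker and F105/marker, using the same expression marker for candidates and controls. Favor Envs resembling your cleaved control, high on the first and low on the second, regardless of VRC01. Confirm your three by blotting surface Env.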